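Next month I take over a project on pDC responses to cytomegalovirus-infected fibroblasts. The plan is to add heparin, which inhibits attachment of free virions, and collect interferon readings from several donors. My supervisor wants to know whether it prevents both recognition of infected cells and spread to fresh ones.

A rushed report would mistake an interferon change for a change in spread. With HTLV-1-infected cells, 50 U/mL heparin raises pDC contacts and interferon, for unknown reasons, without detectably changing transmission. Cytomegalovirus may differ, so I have to test it.

I'll measure donor-matched interferon and transmission separately, with and without heparin, beside an inhibitor confirmed to lower both. TLR7 agonist wells, also with and without heparin, will check for direct pDC effects. I'll claim reduced spread only if transmission drops, and reduced recognition only if interferon drops while the agonist response survives unchanged.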